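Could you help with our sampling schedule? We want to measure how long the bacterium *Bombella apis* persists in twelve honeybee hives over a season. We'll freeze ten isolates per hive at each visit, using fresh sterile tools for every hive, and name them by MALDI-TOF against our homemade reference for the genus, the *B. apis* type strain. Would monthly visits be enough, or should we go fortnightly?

Most people would worry about carrying bacteria between hives on equipment, but your fresh tools deal with that. I'm more concerned that every sighting depends on one signature with no close competitors. Related populations often share whatever makes a signature seem distinctive, and go unnoticed until someone looks for them. In the newborn gerbil ear, a supposedly neuronal promoter can label most inner hair cells as well, yet looks selective in thin sections that include few of them.

Your type spectrum could similarly collect other *Bombella* species. If one replaced *B. apis* in midsummer, you would record unbroken residence and overestimate persistence on either schedule.

There is a precedent in *Streptobacillus*, where a sparse library can reject distant relatives yet award 2.0 or more to a sister species at roughly 89% genome identity. Both diagnostic PCRs can accept it too, so the combined results establish just the genus. Labs' findings are inconsistent, and I can only suspect it in *Bombella*.

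Schedule a pilot visit to find out. Draw a spectral dendrogram, and sequence near-complete 16S and housekeeping genes from each branch, including high scorers. Compare these with type strains, resolving ambiguity by average nucleotide identity at the 95–96% boundary. Add confirmed spectra, including the nearest relative's, and check that it separates. If it does, sample monthly unless you need finer timing. Otherwise, allow for sequencing after every visit.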